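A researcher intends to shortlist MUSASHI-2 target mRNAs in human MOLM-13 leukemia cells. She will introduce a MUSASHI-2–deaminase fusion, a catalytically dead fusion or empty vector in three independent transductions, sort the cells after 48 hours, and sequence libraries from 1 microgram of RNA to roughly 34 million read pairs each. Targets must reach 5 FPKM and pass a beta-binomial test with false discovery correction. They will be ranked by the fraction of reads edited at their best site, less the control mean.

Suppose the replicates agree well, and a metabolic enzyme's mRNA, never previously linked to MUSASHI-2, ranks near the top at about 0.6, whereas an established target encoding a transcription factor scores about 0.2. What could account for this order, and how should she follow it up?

The score is a fraction of each transcript's own reads. Metabolic enzyme mRNAs are often much more abundant than transcription factor mRNAs, so it is natural to wonder whether expression explains the order. However, ten times as many copies gives ten times as many edited and unedited reads, leaving the fraction unchanged. Abundance mainly affects precision. Even at 50 reads, a fraction of 0.2 has a standard error of roughly 0.06, far below the gap of 0.4. With the expression cutoff, statistical test and agreeing replicates, abundance is not a convincing explanation.

The likely reading is that a larger share of the enzyme's mRNA molecules encounter the fusion, or remain bound for longer, perhaps because they carry more accessible UAG motifs. Editing also depends on a suitable nearby adenosine and accumulates over an RNA's lifetime, so a threefold higher score need not mean threefold tighter binding. The transcription factor remains a good target at 0.2, and the enzyme's novelty is no reason to discount it.

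She should shortlist the enzyme, look for UAG clusters near its edited sites, and confirm binding by endogenous MUSASHI-2 using immunoprecipitation and qPCR, with the established target as a positive control. She should then deplete MUSASHI-2 and measure the enzyme's mRNA and protein. A change in protein with steady mRNA would suggest translational control, which polysome profiling could test.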